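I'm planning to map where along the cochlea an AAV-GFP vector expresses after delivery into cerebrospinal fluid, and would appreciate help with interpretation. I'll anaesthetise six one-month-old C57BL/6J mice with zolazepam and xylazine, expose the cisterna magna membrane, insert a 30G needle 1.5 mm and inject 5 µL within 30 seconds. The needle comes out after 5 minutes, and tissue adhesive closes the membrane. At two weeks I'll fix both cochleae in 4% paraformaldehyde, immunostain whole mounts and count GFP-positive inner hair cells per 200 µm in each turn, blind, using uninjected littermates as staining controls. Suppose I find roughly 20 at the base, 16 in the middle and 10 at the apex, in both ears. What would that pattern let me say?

Delivery from cerebrospinal fluid relies on an open cochlear aqueduct, and young mice have one. It enters the scala tympani at the base, so cisternal vector should reach both ears and become scarcer towards the apex. Counting per length also assumes an intact, fairly evenly spaced row of inner hair cells. Mice have roughly 22–25 per 200 µm, and that spacing varies far too little to explain a twofold gradient.

Could the injection or vector have killed cells and shaped your counts? Five microlitres is roughly an eighth of the cerebrospinal fluid volume, so a transient pressure rise is plausible, but the cochlea itself is never opened. Injury would need to remove about half the apical cells while sparing the base, where pressure and vector arrive first. Your basal count is already near a full row, which argues strongly against that. The age-related loss in C57BL/6J also starts basally and should be negligible for inner hair cells at six weeks.

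I would take the pattern at face value: cisternal delivery transduces inner hair cells throughout both cochleae, declining from roughly 85% at the base to 65–70% in the middle and 40–45% at the apex. Counting all myosin VIIa-positive inner hair cells in the same fields would turn those estimates into measured percentages. The gradient fits entry through the aqueduct, although it does not prove the route, and a claim of preserved hearing would need brainstem recordings.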